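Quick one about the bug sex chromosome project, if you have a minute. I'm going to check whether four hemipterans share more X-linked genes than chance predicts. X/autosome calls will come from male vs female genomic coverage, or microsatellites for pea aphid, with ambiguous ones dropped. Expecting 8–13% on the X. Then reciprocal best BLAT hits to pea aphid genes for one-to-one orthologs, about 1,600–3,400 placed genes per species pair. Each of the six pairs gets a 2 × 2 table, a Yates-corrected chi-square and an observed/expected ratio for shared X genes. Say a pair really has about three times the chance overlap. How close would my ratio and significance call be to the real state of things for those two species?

Let's start with what we count: orthologs called X-linked in both species. With independent X gene content, we expect the product of the two X fractions times the gene total, giving a ratio near one. That means about 10 shared genes at our sparsest and 57 at our richest. Threefold enrichment gives about 31 and 172.

Could Yates's correction hide that? In the weakest case, it trims an excess of about 20.5 genes to 20, and we still get a chi-square near 46 against a threshold of 3.84. It only matters for borderline results.

Could the calls create or conceal overlap? Independent errors mostly pull the ratio towards one, but twofold coverage differences are easy to resolve and we drop ambiguous calls. Aphid placements extended from sparse markers may dilute the signal somewhat, though erasing it would take nearly random assignments. Genes sharing a scaffold also make the P value optimistic, but we would need over tenfold inflation to lose even our weakest case.

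So we should get a ratio near three, roughly 2.2–3.8 for the sparsest pair and tighter for the richest, and a correct significant call that survives adjustment for six comparisons.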